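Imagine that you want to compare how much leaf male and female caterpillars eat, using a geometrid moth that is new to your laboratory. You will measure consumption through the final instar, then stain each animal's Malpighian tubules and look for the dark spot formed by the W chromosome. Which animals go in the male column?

You can't yet put all the blanks there. In *Lobesia botrana*, a spot that is obvious in third-instar females becomes tiny, sometimes invisible, by the fifth. Perhaps gene activity on the W is responsible, but we needn't settle that to act. Other moths keep a big spot, so test yours. Take about twenty final instars of each sex, identified by gonads, and score about thirty nuclei each, blind. Until you see the sexes separate cleanly, put a caterpillar in the male column only when you find its testes.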